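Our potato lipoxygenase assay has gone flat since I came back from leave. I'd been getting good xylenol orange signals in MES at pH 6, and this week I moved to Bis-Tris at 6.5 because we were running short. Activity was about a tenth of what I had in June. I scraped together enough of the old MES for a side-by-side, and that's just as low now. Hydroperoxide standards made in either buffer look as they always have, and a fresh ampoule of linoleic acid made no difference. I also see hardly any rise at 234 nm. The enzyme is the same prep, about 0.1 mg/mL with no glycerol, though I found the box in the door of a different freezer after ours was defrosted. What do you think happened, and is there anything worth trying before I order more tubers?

The enzyme has most likely lost activity through thawing and refreezing during the move or in the door. Dilute protein without glycerol tolerates that badly, and your checks clear the buffer, substrate and detection.

- Thaw an aliquot on ice, mix gently, and try five to ten times more at 234 nm in MES. A proportional rate may be enough for rough work.
- Add 1 to 2 µM hydroperoxide and watch for ten minutes, in case it's a long lag.
- Test any aliquot stored elsewhere, or a crude extract of a supermarket potato as a positive control.

I'd order the tubers now, since denatured enzyme rarely recovers. Store the next prep at 1 mg/mL or more with 10 to 20% glycerol, in single-use aliquots at −80 °C.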